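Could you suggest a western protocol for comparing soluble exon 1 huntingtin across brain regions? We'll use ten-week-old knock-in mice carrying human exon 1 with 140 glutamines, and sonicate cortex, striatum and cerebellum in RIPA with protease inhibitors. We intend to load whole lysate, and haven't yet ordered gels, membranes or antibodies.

You're after a scarce, short piece of a large protein. Methods that suit the parent needn't suit the piece, because sharing a sequence doesn't guarantee the same binding or retention. Your long repeat makes the anti-polyglutamine antibody 1C2 tempting, yet it can miss this fragment on direct blots, for reasons that aren't settled. You could end up calling a region negative when it isn't.

Order mEM48, which sees both soluble and aggregated forms, and titrate from 1:50. Use nitrocellulose, as PVDF can lose the fragment, and transfer the stacking region too, where aggregates stay. On 4-12% Tris-glycine, look near 50 kDa. Tris-acetate can put the same band near 100 kDa, so locate it with exon 1 transgenic lysate of similar repeat length. Other labs have had mixed results, so confirm in a pilot that your knock-in gives this band and wild type doesn't.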